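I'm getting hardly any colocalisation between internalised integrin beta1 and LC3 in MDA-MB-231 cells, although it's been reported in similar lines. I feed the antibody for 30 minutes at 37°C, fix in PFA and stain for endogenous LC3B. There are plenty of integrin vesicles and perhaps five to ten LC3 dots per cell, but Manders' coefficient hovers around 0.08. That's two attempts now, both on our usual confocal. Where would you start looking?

I'd start with timing and turnover. Most integrin fed for 30 minutes is in early or recycling endosomes, and the fraction that meets LC3 is soon degraded. With five to ten LC3 dots against many integrin vesicles, 0.08 could be perfectly real.

First, check which Manders' coefficient you have, since the fraction of integrin in LC3 will always be small. On your existing images, count the percentage of LC3 dots containing integrin, then repeat with one channel rotated 90 degrees within a cytoplasmic region. If the real value clearly beats the rotated one, you mainly have a measurement problem.

Next, pulse for 30 minutes, wash, and chase for 0, 1, 2 and 4 hours, with and without 100 nM bafilomycin A1 for the last two hours. Overlap that appears with the drug points to turnover. Bafilomycin also blocks LC3 recruitment to single endosomal membranes, so include an arm with E64d and pepstatin A at 10 µg/ml each, started a few hours earlier. Avoid chloroquine, which itself drives LC3 onto endosomes. Strip surface antibody with a brief, cold pH 2.5 glycine wash before fixing so it doesn't dilute the coefficient.

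If LC3 dots don't increase clearly with bafilomycin, suspect the staining. Triton can extract LC3, so follow PFA with methanol at minus 20°C for ten minutes, or use 50 µg/ml digitonin, checking that the integrin signal survives.

The remaining possibility is that your conditions don't send much integrin this way. Compare the published stimulus, matrix and antibody clone with yours, and try two hours in EBSS. Clone matters because active beta1, seen by 12G10 or 9EG7, reaches late endosomes more readily than the inactive form.

If overlap stays at chance, co-stain for LAMP1 to see whether the integrin reaches lysosomes at all, then try live imaging with low-level mCherry-LC3 to catch brief encounters. If that is negative too, this is probably a minor route in your cells.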